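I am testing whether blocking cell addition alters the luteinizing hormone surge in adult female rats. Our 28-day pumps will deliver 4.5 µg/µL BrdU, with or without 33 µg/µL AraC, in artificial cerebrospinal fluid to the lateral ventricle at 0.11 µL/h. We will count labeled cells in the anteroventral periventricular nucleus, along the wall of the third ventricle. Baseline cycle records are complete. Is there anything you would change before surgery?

Keep both drugs in the pump as planned. Ventricular delivery becomes a concern for lateral targets such as the medial amygdala, whose progenitors it appears to miss. Your nucleus borders the ventricle, so co-infusion suits it. Infuse for 28 days, count both groups, and calculate knockdown as 1 − (mean AraC count ÷ mean control count) before interpreting the hormone data. AraC will affect several periventricular regions together, so a change in the surge cannot be assigned to this nucleus alone.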